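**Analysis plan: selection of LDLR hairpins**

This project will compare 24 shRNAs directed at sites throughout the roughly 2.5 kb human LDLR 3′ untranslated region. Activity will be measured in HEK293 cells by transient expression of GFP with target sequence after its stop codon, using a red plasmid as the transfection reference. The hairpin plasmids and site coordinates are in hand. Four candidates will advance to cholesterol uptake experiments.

Apparent knockdown depends partly on the reporter: kilobase-scale inserts can depress it, and sites remote from the GFP junction tend to leave more fluorescence. A single whole-region construct could therefore confuse position with potency.

Rankings will instead come from separate reporters holding overlapping native segments of about 400–650 bp, each placed in the sense orientation immediately behind GFP. Every hairpin will be scored on its matching segment, and each segment will have empty-vector and non-targeting controls.

The 48-hour index for each colour will be the percentage of positive cells multiplied by their geometric mean intensity. After dividing each index by its segment's empty-vector value, we will calculate knockdown as 100 × (1 − green ratio/red ratio). We will favour values above about 75% with red ratios close to one.

We will plot knockdown against junction distance and compare hairpins shared between segments. Weak distant sites and discordant sites will be retested nearer GFP. No numerical distance correction will be applied, because the trend is too scattered. The segment size is not a proven optimum, so advancement will require knockdown of native LDLR mRNA.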